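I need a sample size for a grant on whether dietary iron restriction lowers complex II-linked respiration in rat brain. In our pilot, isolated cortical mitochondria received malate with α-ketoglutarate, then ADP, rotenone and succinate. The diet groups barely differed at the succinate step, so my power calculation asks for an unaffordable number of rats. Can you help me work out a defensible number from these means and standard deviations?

Repeat a small pilot with glutamate in place of α-ketoglutarate, and base the calculation on that. Your present mixture can cut brain succinate respiration by something approaching half despite rotenone, flattening a real difference. The probable reason is that α-ketoglutarate promotes formation of the complex II inhibitor oxaloacetate, while glutamate consumes it. Neither your means nor your variance can be assumed to carry over.

Use 10 mM glutamate with 2 mM malate, followed by 2 mM ADP and 10 mM pyruvate. Then give about 1.5 µM rotenone and 10 mM succinate, verifying the doses by titration.

The evidence is sparse and comes from mice, so also test each rat preparation in your original mixture. The fraction lost is 1 − (α-ketoglutarate-run succinate rate / glutamate-run succinate rate). It may vary with diet, which rules out simply scaling up the first pilot.

Then calculate animal numbers from the between-animal standard deviation with glutamate and the smallest decrease that would matter biologically. The diets may still prove alike.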